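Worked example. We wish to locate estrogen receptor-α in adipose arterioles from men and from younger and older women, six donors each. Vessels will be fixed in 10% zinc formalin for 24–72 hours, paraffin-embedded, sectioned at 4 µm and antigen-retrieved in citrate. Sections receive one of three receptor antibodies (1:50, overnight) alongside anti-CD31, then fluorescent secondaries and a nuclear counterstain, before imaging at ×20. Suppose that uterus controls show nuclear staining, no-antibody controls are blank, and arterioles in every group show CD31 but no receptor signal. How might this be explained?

The receptor is below this method's detection limit, and it may well be present. The result cannot establish absence or show that the groups have equal amounts.

The controls show that the procedure works on abundant targets. Uterus is among the richest sources of estrogen receptor-α, whereas vascular cells generally contain far less, so a protocol can stain uterus clearly and still miss arterioles. CD31 confirms that endothelium is present, but it too is abundant. Blank no-antibody controls say nothing about sensitivity.

Could a modest amount really be missed? Here it could. Fluorescent secondaries provide little amplification, fixation can mask epitopes despite retrieval, and a 4 µm section contains few, thin endothelial nuclei next to autofluorescent elastin. Using three antibodies makes a single failed epitope unlikely, but all three share these limits.

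We should repeat the staining with tyramide or polymer amplification at higher magnification, including a weakly expressing control tissue fixed identically. In situ hybridisation for ESR1 would provide an independent test of whether, and where, the arterioles express it.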